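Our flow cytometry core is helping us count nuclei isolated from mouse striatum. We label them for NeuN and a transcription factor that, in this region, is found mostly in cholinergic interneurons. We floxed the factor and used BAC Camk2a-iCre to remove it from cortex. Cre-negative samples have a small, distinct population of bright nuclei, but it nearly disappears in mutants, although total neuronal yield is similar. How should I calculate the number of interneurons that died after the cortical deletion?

Your gate cannot measure death, because it depends on the product of the floxed gene. BAC Camk2a-iCre acts in roughly four fifths of striatal cholinergic interneurons themselves. Efficient deletion could shrink the bright population by 80–90% with every cell still alive. Total yield cannot settle this, since these cells represent under 2% of striatal neurons.

Use intact sections for the checks, because isolating nuclei removes most choline acetyltransferase (ChAT). Co-stain controls to obtain f, the share of factor-positive cells that have ChAT. In a reporter cross, obtain r, the share of ChAT cells labeled. Cover your whole dissection area, as the available estimate comes only from limited sampling of rostral dorsal striatum.

Next, express bright events as a fraction of NeuN-positive singlets and divide the mutant value by the control value. Deletion alone predicts roughly 1 − f × r, if old protein has decayed and other expressing cells are untouched.

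Finally, count ChAT cell bodies per square millimeter in both genotypes. Equal densities indicate surviving interneurons without the factor. A deficit could reflect either death or ChAT downregulation.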